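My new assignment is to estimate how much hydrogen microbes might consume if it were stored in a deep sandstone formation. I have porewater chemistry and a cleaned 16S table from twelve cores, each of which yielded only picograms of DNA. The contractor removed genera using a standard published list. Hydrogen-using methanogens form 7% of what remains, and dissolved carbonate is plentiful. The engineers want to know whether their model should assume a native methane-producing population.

Trace-DNA libraries can acquire methanogens during extraction, and contaminant lists based on bacterial surveys miss them. Plentiful carbonate therefore cannot make this table proof of a native population.

I will request unfiltered reads plus drilling-fluid, field, extraction, and no-template controls, sequenced with the same archaea-detecting primers. Exact variants recurring in cores but absent from controls will count as probable residents. Those comparably represented in controls remain suspect, pending a check for sample carryover. Without controls, I will model both presence and absence, and label residence unresolved.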